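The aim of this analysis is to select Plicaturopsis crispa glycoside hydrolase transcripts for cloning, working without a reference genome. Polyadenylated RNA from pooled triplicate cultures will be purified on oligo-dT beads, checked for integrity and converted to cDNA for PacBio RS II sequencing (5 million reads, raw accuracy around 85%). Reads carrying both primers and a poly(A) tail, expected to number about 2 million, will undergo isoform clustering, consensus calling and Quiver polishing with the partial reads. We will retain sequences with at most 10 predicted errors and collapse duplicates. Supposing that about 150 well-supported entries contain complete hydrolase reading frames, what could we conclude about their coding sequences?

The detail to notice is that PacBio errors are mostly insertions and deletions, and our filter permits up to ten errors per transcript. A single indel can shift a reading frame, and we have no genome against which to correct it.

However, the 85% figure describes single passes, whose errors are largely random and are removed by combining passes and reads. Ten errors is also only a ceiling, corresponding to roughly 99.5% accuracy in a 2 kb transcript. Well-supported entries should do considerably better, with the remaining errors concentrated in homopolymer runs. The reading frames provide a further check, because a frameshift usually brings a stop codon within a few dozen codons. An affected transcript would therefore tend to appear truncated or split, and would drop out of the complete set. Residual indels are more likely to cost us a few candidates than to supply false ones, although an occasional substitution or an indel near either end could pass unnoticed.

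We will therefore read the roughly 150 entries as reliable, spliced coding sequences of expressed candidate glycoside hydrolases, accurate enough for family assignment and primer design without a reference genome. Some may be alleles or isoforms of the same gene, so we will group close matches when choosing targets. We will then amplify the selected frames from cDNA and sequence the clones as usual, expecting most to match the consensus exactly or very nearly.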